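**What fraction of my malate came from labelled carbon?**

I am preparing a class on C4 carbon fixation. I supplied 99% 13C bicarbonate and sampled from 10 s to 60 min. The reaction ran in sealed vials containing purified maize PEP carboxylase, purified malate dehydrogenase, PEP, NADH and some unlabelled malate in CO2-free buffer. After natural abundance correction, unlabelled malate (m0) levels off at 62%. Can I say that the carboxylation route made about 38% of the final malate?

**Best answer**

Yes, 100 − 62 gives about 38%. In intact leaves, a plateau is only an upper bound on photosynthetic malate, because other pools probably take up label over minutes. There you would regress malate m0 on aspartate m0 over the first 20 s and subtract the intercept from 100, comparing both estimates because results vary between labs. Your vials, however, contain two purified enzymes and one route to malate. There is no slower metabolism to add to the labelled share, so read the plateau as you planned.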